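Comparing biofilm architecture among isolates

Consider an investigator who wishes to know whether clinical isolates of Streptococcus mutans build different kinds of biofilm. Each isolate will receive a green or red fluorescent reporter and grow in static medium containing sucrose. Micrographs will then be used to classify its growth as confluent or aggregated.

A quick classification may record a consequence of labeling as a natural trait. A single isolate can be confluent with a GFP construct and aggregated with an mCherry construct, although the protein itself is only one possible cause.

Grow every labeled strain alongside its unlabeled parent in three independent antibiotic-free cultures, also testing the labeled strain under any planned selection. Confirm fluorescence, and examine at least five brightfield fields per sample. When the two consistently differ, try the alternative reporter and repeat. Classify only strains that match their parents within replicate variation.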